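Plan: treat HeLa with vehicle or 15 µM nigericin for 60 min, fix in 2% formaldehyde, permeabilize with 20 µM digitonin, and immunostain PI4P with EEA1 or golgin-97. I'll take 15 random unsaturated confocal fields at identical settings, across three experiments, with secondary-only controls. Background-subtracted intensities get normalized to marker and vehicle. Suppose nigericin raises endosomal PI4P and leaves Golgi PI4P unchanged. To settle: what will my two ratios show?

The PI4P/EEA1 ratio should rise above the vehicle value of 1, and the PI4P/golgin-97 ratio should stay near 1, within the variation between experiments.

Each marker defines where PI4P is measured. More lipid on early endosomes gives more antibody signal within the EEA1 mask, while an unchanged Golgi pool gives the same signal within the golgin-97 mask. Identical settings and unsaturated images preserve those differences, and the secondary-only controls establish the background.

The point to consider is whether an antibody can report a lipid faithfully after fixation. Formaldehyde does not fix most lipids directly, so strong detergents can extract them, and the permeabilization method determines which pools are visible. For that to change this answer, the procedure would have to hide the endosomal pool, or move PI4P between compartments differently in treated and control cells.

Neither is likely under these conditions. Fixation in 2% formaldehyde followed by 20 µM digitonin is a standard, gentle way to stain PI4P on internal membranes. Digitonin at this level mainly opens the cholesterol-rich plasma membrane and largely preserves the organelles. PI4P faces the cytosol on both endosomes and Golgi, so the antibody can reach it without entering either. Plasma membrane PI4P stains poorly with this method, but that pool is not part of either ratio. Each compartment is also compared with itself in identically processed vehicle cells, so a consistent difference in staining efficiency between Golgi and endosomes divides out.

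The endosomal fold change will be approximate, because the starting signal is low and antibody binding need not be strictly proportional to lipid content. Its direction should be clear. Average the 15 fields within each experiment and treat the three experiments as the replicates. The images should show brighter PI4P on EEA1-positive vesicles after nigericin, beside a Golgi signal that looks much as it does with vehicle.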